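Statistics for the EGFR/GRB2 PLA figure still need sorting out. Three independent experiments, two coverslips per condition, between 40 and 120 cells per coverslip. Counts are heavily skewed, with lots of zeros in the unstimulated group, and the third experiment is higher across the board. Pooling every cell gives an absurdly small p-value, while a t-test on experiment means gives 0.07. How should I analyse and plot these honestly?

Treat the experiment as your unit, so n = 3, and compare conditions within each experiment on a log scale. Pooling cells overstates the evidence because they aren't independent, while an unpaired test counts your high third experiment as noise.

1. Calculate mean dots per cell for each coverslip, zeros included, then average the two coverslips. With this many cells, the means are usable despite the skew, whereas medians may simply be zero.

2. Take logs of the six experiment means and run a two-tailed paired t-test, called a ratio paired t-test in Prism. This suits an experiment that runs proportionally higher throughout. Logging the means also avoids adding a pseudocount to individual cells.

3. Back-transform the mean log difference and its 95% confidence interval to report a fold change, alongside the three individual ratios and the exact p-value. With two degrees of freedom, expect a wide interval. Skip the Wilcoxon test, which cannot give a two-sided p below 0.25 with three pairs.

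4. Draw a SuperPlot, showing cells as small, faint points coloured by experiment, with large symbols for the experiment means and lines joining each pair. A square-root axis keeps the zeros visible. State the numbers of cells, coverslips and experiments in the legend, and that the test used experiment means.

If you need to adjust for cell area or handle a more complex design, use a negative binomial mixed model, for example in glmmTMB, with effects for experiment, experiment by condition, and coverslip. It often accommodates the zeros without a zero-inflation term, but three experiments give shaky variance estimates, so I'd keep the paired test as the main analysis.

Commit to that choice before seeing the result. If p stays near 0.07, report the effect size and its uncertainty. If the claim is central, use these data to plan a fixed number of new experiments, which will help far more than counting extra cells.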